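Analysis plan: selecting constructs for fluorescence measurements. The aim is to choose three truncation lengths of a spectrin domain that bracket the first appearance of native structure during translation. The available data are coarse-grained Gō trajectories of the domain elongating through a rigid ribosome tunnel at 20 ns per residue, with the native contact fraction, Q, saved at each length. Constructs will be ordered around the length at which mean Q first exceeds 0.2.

Lengths will be selected only after the growth rate is validated. Growth that outruns outward diffusion can inflate Q, apparently by packing residues together, so reading the threshold directly could yield constructs that are too short. We will compare mean Q at every length, with standard errors, at 20 and 200 ns per residue, using 40 independent trajectories each. If they disagree, we will keep slowing tenfold and take the crossing from the shortest interval matching its slower counterpart. Evidence on the size of this bias is sparse, so no correction factor will replace these runs.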